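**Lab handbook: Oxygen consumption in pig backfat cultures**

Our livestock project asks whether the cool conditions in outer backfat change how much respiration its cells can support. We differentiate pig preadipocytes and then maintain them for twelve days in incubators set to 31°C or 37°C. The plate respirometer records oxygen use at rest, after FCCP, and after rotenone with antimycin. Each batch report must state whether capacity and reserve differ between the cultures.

1. **Measure both cultures at 31°C and both at 37°C.** This choice matters most. In mouse adipocytes, cool adaptation raises basal respiration about 2.5-fold at either setting, but the higher maximum seen at 31°C can be concealed at 37°C. A warm run alone can thus make added capacity look like depleted reserve. The evidence comes from one laboratory's mouse cells, so use these four conditions to check it in pig cells.

2. **Put both cultures on each assay plate.** Grow cut plate halves separately and rejoin them so that the groups share a run. Replating onto adhesive-coated wells, inverted overnight, gives better control of cell numbers but risks dedifferentiation.

3. **Equilibrate for about 90 minutes without CO2.** Do this at the assay temperature so that the cells have settled before recording.

4. **Titrate FCCP in every condition, beginning at 1 µM.** A poorly chosen dose understates the maximum.

5. **Correct each well separately.** Subtract its rotenone/antimycin rate from its initial rate for basal respiration, and from its FCCP peak for maximal respiration. This background may be higher in adapted cells at 31°C. Spare capacity is maximal minus basal.

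6. **Express rates per unit of DNA.** Cell numbers diverge during long culture.

7. **Compare cultures within each assay temperature.** Test the interaction of culture and assay temperature for each parameter, because basal and maximal rates can respond differently. Suspect a concealed gain if basal divided by maximal approaches one in warmed cells.

8. **Seek independent support.** Increases in the mitochondrial-to-nuclear DNA ratio, ADP-stimulated respiration of isolated mitochondria, and respiratory complex subunits all strengthen the case for greater capacity.

9. **Limit the report if the 31°C run is missing.** Give the basal result, and describe matching maxima as similar at 37°C, where an increase may be masked. Leave capacity and reserve open, since that run cannot settle them.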